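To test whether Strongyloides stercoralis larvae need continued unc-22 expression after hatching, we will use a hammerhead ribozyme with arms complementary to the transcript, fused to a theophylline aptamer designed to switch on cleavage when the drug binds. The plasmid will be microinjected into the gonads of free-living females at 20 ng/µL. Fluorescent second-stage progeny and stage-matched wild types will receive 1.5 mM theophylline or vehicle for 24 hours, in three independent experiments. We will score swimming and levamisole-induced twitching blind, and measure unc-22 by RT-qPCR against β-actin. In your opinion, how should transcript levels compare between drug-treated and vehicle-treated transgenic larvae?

Let's start with what the construct does before we add drug. Its arms can pair with unc-22 RNA regardless of theophylline, and the aptamer only shifts a folding equilibrium, so some molecules are already active. A little leak would be tolerable, but these switches often manage only a few-fold range in cells. Basal cleavage also acts from the onset of expression, potentially in the embryo, whereas induction gets just 24 hours behind a cuticle. Leak could therefore rival the induced effect, and mosaic expression will dilute any extra cleavage in whole-larva RNA.

Next, theophylline also inhibits phosphodiesterases and can affect muscle calcium release. At 1.5 mM it could alter swimming, although a large shift in unc-22 relative to actin is less likely, and our treated wild types cover both.

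So we should expect similar transcript levels in drug-treated and vehicle-treated transgenics, with at most a modest further drop on drug. If the ribozyme works, both will probably sit below wild type, and both may twitch, which would not establish a requirement after hatching. We should first compare untreated transgenics with wild types and a catalytically dead construct, using primers spanning the cleavage site. Timed knockdown requires a normal baseline that falls only with drug.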